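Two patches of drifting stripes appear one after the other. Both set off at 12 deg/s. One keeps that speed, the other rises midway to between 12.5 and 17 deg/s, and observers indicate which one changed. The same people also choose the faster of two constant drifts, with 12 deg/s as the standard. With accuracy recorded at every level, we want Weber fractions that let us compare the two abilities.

Fit accuracy against the full step, s, and report the threshold as s/12, as usual.

To see why, consider what separates the intervals. When a step straddles the standard V, their end speeds differ by only s/2, so quoting s overstates the difference being discriminated. Here both patches start at V. Hence v_end = V + s, and (v_end − V)/V = s/V.

The full step already equals the between-interval difference, and the starting speed already is the standard. Nothing needs halving. Compare s/12 directly with (v_test − 12)/12 at the same accuracy.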